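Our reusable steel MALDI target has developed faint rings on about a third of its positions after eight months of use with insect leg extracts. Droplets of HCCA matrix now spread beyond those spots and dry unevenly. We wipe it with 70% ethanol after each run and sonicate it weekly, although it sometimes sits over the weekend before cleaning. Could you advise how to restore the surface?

The rings are most likely a film of insect lipid, protein and old matrix that changes how the steel wets. Ethanol at 70% removes this poorly, so a deep clean should help. First check the manufacturer's instructions, because coated targets need gentler treatment.

For plain steel, cover with 70% ethanol for five minutes, rinse with hot water and wipe with a lint-free tissue. Degrease with isopropanol, sonicating for ten minutes in a suitable container, then rinse with water. In a fume hood, with suitable gloves and eye protection, wipe with about 100 µl of 80% trifluoroacetic acid. Rinse thoroughly with ultrapure water and air dry. If you prefer to avoid TFA, 4 M guanidine hydrochloride for ten minutes removes protein, but needs generous rinsing. Avoid abrasives.

Then spot 1 µl of fresh HCCA on affected and unaffected positions. Spreading on both suggests the matrix solvent or a cleaning residue, so remake the matrix and rinse again. If droplets stay contained, check matrix blanks for carryover and run your calibrant. Positions that still spread after two cleans are probably worn or etched, so retire them or replace the target. Two 0.5 µl applications, dried in between, can tide you over.

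In future, clean on the day of use, even if Friday allows only a solvent rinse, and deep clean weekly.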